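Dear student,

Seeing sluggish sperm from a Senegalese sole, you might blame the fish. Yet its semen nearly always comes mixed with urine, which probably activates the sperm too soon, and a few undiluted minutes cost motility. The answer is to collect straight into storage solution.

Broken RNA can likewise misrepresent a nematode. Warming worms in detergent and protease opens them slowly, probably giving their nucleases time to cut, whereas immediate milling in denaturing buffer preserves the RNA. Both samples bring along something that goes on altering them.

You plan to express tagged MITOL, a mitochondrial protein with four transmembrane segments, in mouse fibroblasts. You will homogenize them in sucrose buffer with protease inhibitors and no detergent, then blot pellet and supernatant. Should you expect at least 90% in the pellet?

Your homogenate also brings its own active ingredients. The counterpart of urine or nuclease is probably p97, an ATPase that pulls proteins from membranes and ignores protease inhibitors. It would move MITOL, leaving your pellet short and suggesting a cytosolic pool. Substantial detachment can occur in HeLa preparations, so I wouldn't promise 90%, though for fibroblasts this remains a suspicion.

Have the p97 inhibitor NMS-873 waiting in the lysis buffer, starting at 10 µM, and work quickly on ice. Remove nuclei, then spin at 3,000 × g and 100,000 × g. That combination gives usable fractions in human cells, but the inhibitor's own contribution is unproven, so run a vehicle sample too. Less soluble MITOL with inhibitor would point to release after lysis.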